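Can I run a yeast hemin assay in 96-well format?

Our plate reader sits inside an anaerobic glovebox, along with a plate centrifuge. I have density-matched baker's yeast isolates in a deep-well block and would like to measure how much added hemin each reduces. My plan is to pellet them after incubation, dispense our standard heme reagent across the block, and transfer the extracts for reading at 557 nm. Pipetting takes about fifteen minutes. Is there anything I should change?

**Best answer:** Your first wells would soak for fifteen minutes in a reagent that is typically 40% pyridine. That strength drives the ferrous signal upward, likely through cell damage, so pipetting order could masquerade as biology.

Dispense 10% pyridine in 0.2 M NaOH instead, without ferricyanide. The alkali can stay, since signals hold fairly level at 10–20% pyridine. Handle batches small enough to spin after 1–2 minutes. Move the cleared supernatants into a pyridine-resistant plate before adjusting them to 20%. Because plates are an adaptation, reread the wells to confirm stability.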